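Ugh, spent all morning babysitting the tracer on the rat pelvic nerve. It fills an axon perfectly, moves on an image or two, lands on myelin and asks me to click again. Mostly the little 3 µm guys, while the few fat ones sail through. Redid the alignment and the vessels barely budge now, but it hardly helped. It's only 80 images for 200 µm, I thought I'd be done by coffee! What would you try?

I'd try more closely spaced images. Eighty over 200 µm is one every 2.5 µm, and a 3 µm fiber has an axon only about 2 µm wide. Even if it runs nearly straight, a little wandering or shape change puts the carried-over seed on myelin, while the fat ones have room to spare. For axons under about 4 µm, wider steps tend to raise the stops per image faster than they cut the image count, so a short stack can mean more clicking. Good fills and steady vessels suggest that your threshold and overall alignment are fine.

1. Test a short stretch first, since the gain depends on the nerve and tracer. If you cut thinner sections and skipped some, photograph every one through a troublesome 20 µm. Trace the same ten small fibers at both spacings and compare total clicks.
2. If that helps, fill in the rest using every section, ideally about 0.8 µm apart, or 250 images. Use the same camera settings and realign the complete stack. Expect fewer rescues, but still a fair number.
3. If it doesn't, flick between the two images at several failures. A patch of fibers shifting together means local section distortion, which can occur even with steady vessels, so try gentle elastic registration on that fascicle. Many failures at the same image point to a fold or a missing or misordered section.
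4. If there are no sections in between, make the linking more forgiving. Where the software allows, seed from the axon's center, predict its next position from the last few images, and search within about 1 to 2 µm for a profile of similar size. You can also segment all the axons first and link them with TrackMate in Fiji.
5. If that still fails, cut a new series at 0.5 to 1 µm, provided there is block left and the adjoining stretch will do. Otherwise, let the tracer handle the big fibers and hand trace a random sample of small ones.

Resist loosening the threshold to keep it moving, since that trades obvious stops for leaks into neighbors. Keep this morning's corrected traces as a reference, and run a few small fibers backward to check that they return to where they started.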